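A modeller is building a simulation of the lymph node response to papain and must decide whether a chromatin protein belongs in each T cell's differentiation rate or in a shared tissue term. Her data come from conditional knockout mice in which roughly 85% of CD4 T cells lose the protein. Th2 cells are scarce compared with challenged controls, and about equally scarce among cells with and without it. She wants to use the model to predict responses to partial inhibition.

Start with how a measured frequency arises. As a simple sketch, write it as b + kS, where b is background, k is the cell's own competence, and S is the inducing signal. Neighbours share S, so undeleted and deleted cells differ by (k₁ − k₂)S.

Responding T cells make much of that signal themselves, as IL-4. If most cannot, S may approach zero, and the difference vanishes whatever their competence. Her data therefore cannot assign the protein to either term.

To expose k, she must restore S. With mutant marrow share m and deletion efficiency d, the gene-sufficient fraction is 1 − md. An equal mixture lifts it from 15% to nearly 60%.

She should give irradiated CD45.1 hosts equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow, wait at least eight weeks, challenge, and compare donor GATA3+ IL-4+ frequencies with a paired test. Weak control responses call for a smaller m. A mutant deficit beside responding controls places the protein in k, whereas full recovery favours the shared term. Identifying S with IL-4 remains an assumption to test separately.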